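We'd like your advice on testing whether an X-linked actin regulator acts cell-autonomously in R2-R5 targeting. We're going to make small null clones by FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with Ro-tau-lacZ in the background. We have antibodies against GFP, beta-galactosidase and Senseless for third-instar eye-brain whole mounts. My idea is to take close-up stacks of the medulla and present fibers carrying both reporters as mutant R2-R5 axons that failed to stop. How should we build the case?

Build it on axons whose mutant cell bodies you can show. A medulla close-up can't do that, and your preparations contain a normal structure that carries both reporters. Bolwig's nerve, the larval optic nerve, expresses Ro-tau-lacZ, stains for GFP in this genotype despite Tub-Gal80, and projects past the lamina. It would look like evidence for autonomy even if your gene had no role in targeting.

Start with anti-GFP alone on several full-genotype larvae that were never shocked. Labeling restricted to the nerve is fine. A blank result is also fine once you've confirmed an intact nerve and labeled clones in shocked siblings. Scattered labeled disc cells should make you suspect FLP leakage, while labeling throughout the photoreceptors should send you to verify Gal80.

Next, induce null and wild-type clones in parallel, stain with all three antibodies, and extend your imaging to take in the disc and stalk along with the lobe.

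In each stack, pick out the nerve by its route from near the mouth hooks, over the eye-antennal disc and into the stalk, and by its lack of cell bodies in the disc. Remove it from the tally while keeping that brain in the dataset.

Now trace the other green axons, admitting only those that connect to a GFP-positive disc cell body. Assign R2-R5 identity with beta-galactosidase, and use nuclear Senseless to recognize and set aside R8.

For each animal, divide the admitted R2-R5 axons that enter the medulla by all admitted R2-R5 axons. Treat the wild-type clones exactly the same way. A few R2-R5 axons close to the nerve normally pass through the lamina, so even a properly traced overshoot has to be judged against that background.

If R2-R5 axons from small null clones overshoot more often than the controls, present that excess as your support for an autonomous role, and illustrate it with an axon visible from cell body to tip.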